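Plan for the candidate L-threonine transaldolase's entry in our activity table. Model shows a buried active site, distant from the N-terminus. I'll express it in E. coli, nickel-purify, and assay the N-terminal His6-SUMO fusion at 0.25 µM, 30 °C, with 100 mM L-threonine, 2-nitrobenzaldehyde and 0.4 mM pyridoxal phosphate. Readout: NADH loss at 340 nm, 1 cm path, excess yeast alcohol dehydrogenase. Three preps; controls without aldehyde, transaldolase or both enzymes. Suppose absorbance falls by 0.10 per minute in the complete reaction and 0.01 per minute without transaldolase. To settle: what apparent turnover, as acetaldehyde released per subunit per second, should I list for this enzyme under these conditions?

The transaldolase cleaves L-threonine to acetaldehyde and a PLP-bound glycyl intermediate, which adds to 2-nitrobenzaldehyde. Alcohol dehydrogenase reduces each acetaldehyde at the cost of one NADH. With the coupling enzyme in excess, steady NADH loss reports acetaldehyde release one for one. The control without transaldolase accounts for background, including any direct reduction of the aromatic aldehyde.

Could the His6-SUMO tag distort the number? It would have to obstruct the active site or disturb folding or subunit assembly. The model places the N-terminus far from a buried site, so there is no particular reason to expect interference, and the entry will name the construct assayed. Cleaving the tag is unnecessary for this purpose.

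The corrected slope is 0.10 − 0.01 = 0.09 absorbance units per minute. Dividing by 6,220 M⁻¹ cm⁻¹ for NADH and the 1 cm path gives 14.5 µM per minute, or 0.24 µM per second. Dividing by 0.25 µM subunits gives 0.96 per second.

I will list an apparent turnover of about 1.0 s⁻¹ per subunit for the His6-SUMO fusion, at 30 °C with 100 mM L-threonine and 0.4 mM PLP, together with the 2-nitrobenzaldehyde concentration and the spread across the three preps.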